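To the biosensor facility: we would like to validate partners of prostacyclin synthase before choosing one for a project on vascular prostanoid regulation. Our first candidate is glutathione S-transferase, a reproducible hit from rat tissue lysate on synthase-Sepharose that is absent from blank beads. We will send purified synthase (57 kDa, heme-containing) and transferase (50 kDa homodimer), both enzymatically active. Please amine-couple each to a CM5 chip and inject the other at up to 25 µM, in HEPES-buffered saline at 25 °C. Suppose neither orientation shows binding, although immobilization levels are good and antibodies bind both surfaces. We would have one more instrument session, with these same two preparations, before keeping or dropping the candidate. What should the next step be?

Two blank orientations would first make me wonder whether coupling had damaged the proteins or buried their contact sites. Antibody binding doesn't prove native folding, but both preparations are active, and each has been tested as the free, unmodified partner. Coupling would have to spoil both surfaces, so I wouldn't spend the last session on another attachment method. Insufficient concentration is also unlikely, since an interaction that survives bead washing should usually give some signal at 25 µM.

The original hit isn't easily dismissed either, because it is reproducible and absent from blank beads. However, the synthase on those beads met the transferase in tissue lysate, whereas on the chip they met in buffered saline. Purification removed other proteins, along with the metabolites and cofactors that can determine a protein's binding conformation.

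Guessing which of those to restore could take many sessions, though, and there is a simpler question to ask first. Was the transferase itself in the same form in both experiments? Your preparation is a homodimer, while lysate could also have supplied some unpaired subunits. If the synthase needs a surface that pairing hides, swapping orientations would never uncover it, and raising the transferase concentration would mostly add dimers. Nothing here proves that this happens, but your negatives so far apply only to the assembled protein.

Immobilization gives you a way to examine single subunits, because a short drop in pH can release the partner that isn't covalently attached. It also spares the heme-containing synthase any contact with acid.

I would prepare a low-density transferase surface, dissociate it with the mildest brief glycine pulse that works between pH 3 and 2, and repeat the synthase series in HEPES-buffered saline. Confirm that the immobilized signal settles near half its starting value, since a negative is otherwise inconclusive. Also inject an unrelated protein, because acid can leave a surface sticky. Keep the candidate if the monomer binds specifically and dose-dependently, and drop it if not. I think this is the best use of your session, although I can't predict that it will bind.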